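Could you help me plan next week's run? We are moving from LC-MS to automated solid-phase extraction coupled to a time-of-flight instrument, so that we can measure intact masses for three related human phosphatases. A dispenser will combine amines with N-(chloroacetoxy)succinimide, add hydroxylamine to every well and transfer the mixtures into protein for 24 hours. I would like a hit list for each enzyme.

Make the hydroxylamine addition optional for each phosphatase. It can cost you the protein signal, even with tolerant homologues, and desalting comes only after a day's exposure.

First, give each enzyme that full incubation with DMSO, hydroxylamine, quenched amine-free reagents and unquenched amine-free reagents. Read absolute intensity and adducts.

Wherever hydroxylamine depresses intensity, skip it, as long as unquenched reagents leave the enzyme largely unmodified. Failing that, cut the ester or purify.

Then screen alongside reagent-only wells, exclude multiple additions and verify purified hits. Rank within each enzyme and quench condition.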